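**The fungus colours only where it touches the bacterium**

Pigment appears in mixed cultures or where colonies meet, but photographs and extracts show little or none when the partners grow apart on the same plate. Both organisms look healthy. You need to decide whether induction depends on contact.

**Likely cause:** The fungus may be too dense. Even minimal agar supports growth that obscures induction, possibly by spreading the inducer among too many cells.

**Remedy:** Prepare buffered agar with no added carbon or nitrogen. Feed each partner from a separate 15 mm well filled with its own agar medium. Inspect the sparse hyphae facing the bacterium for colour before contact.

**Check:** Evidence is limited to one pairing. Verify that your fungus, plated alone, spreads from its plug without colouring. Do not enrich the surrounding agar to prevent starvation pigment.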